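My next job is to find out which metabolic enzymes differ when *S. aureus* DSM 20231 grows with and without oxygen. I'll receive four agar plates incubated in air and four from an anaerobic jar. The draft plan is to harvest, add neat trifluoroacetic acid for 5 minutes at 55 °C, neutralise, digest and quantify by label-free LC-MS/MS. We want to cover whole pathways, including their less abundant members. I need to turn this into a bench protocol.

The extraction is the part to rewrite. For DSM 20231 taken off plates, TFA delivers roughly a third as many identified peptides as bead-beating, which is a poor start for covering pathways. I couldn't catch this by checking killing or yield, as both would look satisfactory. The reason for the shortfall is unknown, so I'll replace the acid workflow altogether instead of tinkering with it.

1. From each plate, I'll take the equivalent of 2 mL of cells at OD600 = 1 and wash them in PBS.
2. I'll resuspend each pellet in 500 µL of 2% SDS and hold it at 95 °C for 10 minutes.
3. I'll add 0.1 mm silica beads and run three 45-second beating cycles at 6.5 m/s, letting the tubes rest for 90 seconds in between.
4. After a 5-minute spin at 10,000 × g, I'll save the supernatant. I'll confirm inactivation by plating before anything leaves the culture lab.
5. I'll bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol, then give them three washes in 80% ethanol and one in acetonitrile. This removes the SDS, and digesting on the beads usually means fewer missed cleavages than the in-gel or in-solution alternatives.
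6. To reduce and alkylate, I'll add 100 µL of 100 mM HEPES (pH 8.5) containing 10 mM TCEP and 50 mM chloroacetamide, and leave it for an hour at 37 °C.
7. Trypsin goes in at 1:50, enzyme to protein, for a night at 37 °C. In the morning I'll acidify and desalt on C18.

All eight samples will get identical handling and equal peptide loads. I'll send the revised protocol round today and reserve the bead beater for the day the jar is opened.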